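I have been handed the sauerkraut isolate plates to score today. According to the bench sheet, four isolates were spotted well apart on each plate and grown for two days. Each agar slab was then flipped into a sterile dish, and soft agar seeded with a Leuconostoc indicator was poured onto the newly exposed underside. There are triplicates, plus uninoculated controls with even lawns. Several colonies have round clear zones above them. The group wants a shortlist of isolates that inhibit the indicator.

My first question is whether I can trust each zone to belong to the colony below it. I would doubt that if the soft agar had run over the face where the producers grew. Poorly diffusing peptides can linger there and seem to get swept into streaks and remote patches, sometimes on top of an inactive neighbor.

These slabs were flipped, though. Anything left on the growth surface was underneath, away from the pour, and an inhibitor had to diffuse through the slab to reach the indicator. The round, centered zones fit that route. I can score these in the normal way, without replating every isolate alone or changing the pouring direction.

I will match each zone to its colony, average two perpendicular diameters, and summarize the triplicates. Isolates that give a zone consistently will go on the shortlist. The even control lawns give me no reason to suspect the overlays.

I will describe the result simply as inhibition, because these bacteria also make acid, and a clear circle does not tell me which substance caused it.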